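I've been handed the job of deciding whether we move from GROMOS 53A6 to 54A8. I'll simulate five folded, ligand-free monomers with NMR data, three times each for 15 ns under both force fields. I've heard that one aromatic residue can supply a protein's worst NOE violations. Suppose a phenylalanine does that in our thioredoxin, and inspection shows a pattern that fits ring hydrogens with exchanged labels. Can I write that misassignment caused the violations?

I can call it the likely cause, though a ring that sits the wrong way or never flips during my runs could leave the same pattern. That one residue accounts for the largest violations would be a plain fact, which I could read off the list and state as such.

I would then treat the suspect assignments as ambiguous, apply pseudoatom corrections, and rescore under both 53A6 and 54A8. For each NOE I need R = ⟨r^−3⟩^(−1/3), with r the interproton distance, both per run and over the combined frames. The score is the summed excess of R over the upper bounds, counting satisfied bounds as zero, divided by the number of reported NOEs.

It will be tempting to treat vanishing violations as proof. But I will have loosened the bounds, and loose bounds forgive a badly simulated ring too.

So I'll write "most likely a misassignment of the ring hydrogens" and show the original and revised scores together. If our choice of force field turns on that residue, I'll have the assignment verified before recommending anything.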